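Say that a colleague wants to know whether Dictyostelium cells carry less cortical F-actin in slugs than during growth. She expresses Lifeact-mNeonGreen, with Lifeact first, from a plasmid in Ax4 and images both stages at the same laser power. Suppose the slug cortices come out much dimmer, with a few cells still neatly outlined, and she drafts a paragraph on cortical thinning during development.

Her conclusion does not follow, because this reporter can itself dim markedly in Ax4 slugs. A few neat outlines do not rule that out. The dimming is not consistent across labs, so she should assess her line by imaging growing cells and around ten whole slugs at fixed settings, subtracting untransformed background. If the overall signal drops, she should use mNeonGreen-Lifeact, which preserves more fluorescence, or Lifeact-Achilles. She should then repeat both stages with a bright, correctly localized reporter and base her paragraph on its cortex-to-cytoplasm ratios.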